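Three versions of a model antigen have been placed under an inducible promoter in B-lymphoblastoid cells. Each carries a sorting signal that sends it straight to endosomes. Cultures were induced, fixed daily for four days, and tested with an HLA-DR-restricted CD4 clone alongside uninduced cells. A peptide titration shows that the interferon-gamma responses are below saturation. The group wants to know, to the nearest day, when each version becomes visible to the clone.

The reading follows from where the signal comes from. After induction, protein must be made, reach the loading compartment and travel to the surface as a peptide bound to class II. The observed delay includes all three stages.

For a stable nuclear protein, class II draws slowly on a pool that takes days to build. An induction curve then understates how quickly established cells replenish the epitope. That question calls for stripping cells that already present it, in pH 3.1 citrate/phosphate for 20 minutes on ice, and following their recovery.

These antigens, however, go directly to endosomes. They do not depend on slow transfer from a nuclear pool, and such antigens can appear within about half a day. The group also wants the time of first appearance, which induction measures directly.

The existing data therefore answer the question. Subtract the matching uninduced response at each time, plot the remainder for each version, and report the first day on which it clearly exceeds the variation among replicate wells. No stripping is needed.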